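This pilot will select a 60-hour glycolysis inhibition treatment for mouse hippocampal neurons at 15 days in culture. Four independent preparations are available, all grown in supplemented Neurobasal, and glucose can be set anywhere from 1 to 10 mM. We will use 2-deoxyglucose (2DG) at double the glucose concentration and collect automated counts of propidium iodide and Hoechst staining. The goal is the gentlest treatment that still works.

The natural first choice is the lowest glucose that neurons tolerate, paired with the correspondingly small dose of 2DG. We will not select on that basis, because adding inhibitor can make otherwise adequate glucose insufficient. At a constant ratio, smaller doses of both sugars are expected to cause more death.

Every preparation will therefore receive glucose/2DG at 10/20, 5/10, 2/4 and 1/2 mM. Each glucose concentration will also be run alone and with mannitol substituted for 2DG. The glucose-only wells matter particularly at 1 mM, where shortage itself may contribute.

The outcome will be excess death at 60 hours: the propidium iodide-positive fraction of Hoechst-positive nuclei, minus that fraction in the matching mannitol control. We will report mean differences and confidence intervals, treating preparations as replicates. Existing evidence is slight, so no threshold is assumed.

A mixture without excess death, most likely 10/20, will advance to a 96-hour survival check and must lower NADH/NAD+ at about two hours. Should all mixtures prove toxic, we will increase glucose and retest.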